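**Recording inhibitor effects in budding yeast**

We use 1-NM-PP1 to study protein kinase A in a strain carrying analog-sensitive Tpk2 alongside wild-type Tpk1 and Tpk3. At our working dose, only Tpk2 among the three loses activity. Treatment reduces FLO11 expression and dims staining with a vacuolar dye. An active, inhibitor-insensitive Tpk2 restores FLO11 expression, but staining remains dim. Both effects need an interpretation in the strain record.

Interpret this rescue at face value. Related kinases complicate matters when they are inhibited together and only one is restored. Here Tpk1 and Tpk3 remain active, so there is no reason to deplete them individually.

1. **Verify that the rescue covers the staining experiment.** Use the same cultures and time points for both readouts, because loss of the construct could mimic a failed rescue.
2. **Compare inhibitor with solvent in both vector and rescued cells.** Similar dimming in both shows that replacing Tpk2 activity does not prevent the effect.
3. **Match growth phase and check viability.** Either can change dye uptake and distort the comparison.
4. **Treat the wild-type parent at the same dose.** This is the routine control for an analog-sensitive strain. Dimming in the parent supports an action outside the engineered kinase.
5. **Record the two effects separately if the controls hold.** List reduced FLO11 expression as a consequence of Tpk2 inhibition and dim staining as a probable off-target effect. Leave that target unspecified, since these experiments do not identify it.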